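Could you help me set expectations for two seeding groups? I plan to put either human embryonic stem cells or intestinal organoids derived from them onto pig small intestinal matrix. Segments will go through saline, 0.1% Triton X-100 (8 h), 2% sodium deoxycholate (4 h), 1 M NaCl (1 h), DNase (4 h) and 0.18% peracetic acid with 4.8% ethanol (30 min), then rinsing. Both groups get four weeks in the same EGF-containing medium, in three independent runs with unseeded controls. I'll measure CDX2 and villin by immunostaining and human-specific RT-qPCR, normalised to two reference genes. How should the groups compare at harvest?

I start with what differs between the groups before either touches the matrix. The organoids have already been directed through endoderm and hindgut and express CDX2 and villin, whereas the stem cells are uncommitted. EGF can support existing intestinal epithelium, but it does not replace the activin, WNT and FGF signals used to specify it. The matrix would have to supply those instructions, which seems unlikely.

Could the processing ruin the scaffold? It will remove some glycosaminoglycans and bound growth factors, but these are moderate exposures that generally preserve the collagen framework and much of the adhesive protein. Damage would not necessarily cancel between groups, since stem cells depend more on outside cues. However, it would take near-complete loss of attachment, or toxic detergent left by poor rinsing, to erase the organoids' advantage. I don't expect that, although a negative stem cell result would apply only to this processed matrix.

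I also wonder whether normalisation really cancels differences in cell number. It does if the reference primers are human-specific too and enough cells survive. Poor stem cell survival could leave unreliable ratios, while organoid mesenchyme will dilute the epithelial transcripts somewhat. Neither should reverse so large a difference, and the raw reference Ct values and unseeded controls will show whether there is real human signal to interpret.

I expect the organoid group to be clearly higher for both markers, with patches of epithelium showing nuclear CDX2 and apical villin. The stem cell group should show little or none, whether the cells persist poorly or differentiate along mixed lineages. Scattered CDX2 without villin would not establish intestinal identity, since trophoblast-like cells also express it. Unseeded scaffolds should be negative for human transcripts. I would read this as the matrix supporting cells that were already intestinal, without being sufficient to induce that fate.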